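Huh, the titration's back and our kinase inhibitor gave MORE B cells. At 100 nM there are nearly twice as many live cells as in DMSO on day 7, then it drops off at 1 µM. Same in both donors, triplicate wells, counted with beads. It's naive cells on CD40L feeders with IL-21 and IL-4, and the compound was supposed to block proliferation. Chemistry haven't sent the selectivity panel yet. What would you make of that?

I'd believe it, given two donors and bead counts. My best bet is that partial inhibition takes the edge off a signal that is costing you cells. IL-4 can lower viability and yield in CD40L and IL-21 cultures, especially on high-expressing feeders, so damping IL-4 or CD40 signalling could leave more live cells. At 1 µM you then either block signalling the cells need or hit other kinases.

I'd consider these explanations, in order:

- The cells survive better. You'd see similar division profiles with fewer dying cells. If the drug relieves the cost of IL-4, omitting IL-4 should raise the DMSO counts and shrink the bump. Otherwise, reducing IL-21 or using dimmer feeders might mimic the drug.
- They keep cycling instead of differentiating. You'd see more late divisions, fewer CD27-high CD38-high plasmablasts and less secreted Ig per cell.
- The DMSO wells peaked early and crashed. Slower cultures can win by day 7, so the compound could still be antiproliferative. Controls would lead early, and lower seeding or extra feeding would erase the effect.
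- The compound acts on the feeders. The gain should then disappear with soluble multimeric CD40L.

One experiment will separate most of these. Label with CellTrace Violet and run half-log steps from 3 nM to 3 µM, with DMSO matched at 0.1% or less and the edge wells left out. Take bead counts on days 3, 5 and 7, staining for CD19, CD27, CD38, annexin V and viability. Add a feeder-free arm and an arm without IL-4, each at 0, 100 nM and 1 µM, and freeze the supernatants for Ig. Before setting up, check the dead cell fractions in your existing files, which may already hint at better survival at 100 nM or toxicity at 1 µM.

Whether it's on target is a separate question. Measure phosphorylation of a downstream substrate across the same doses, along with IL-4-induced phospho-STAT6, and try a structurally unrelated inhibitor of the same kinase. If that reproduces the bump, it's probably your target's biology. If not, ask chemistry for selectivity at both 100 nM and 1 µM, including JAK1 and JAK3, which carry both IL-4 and IL-21 signals. For now, I'd report it as increased live cell yield, since you haven't yet measured division.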